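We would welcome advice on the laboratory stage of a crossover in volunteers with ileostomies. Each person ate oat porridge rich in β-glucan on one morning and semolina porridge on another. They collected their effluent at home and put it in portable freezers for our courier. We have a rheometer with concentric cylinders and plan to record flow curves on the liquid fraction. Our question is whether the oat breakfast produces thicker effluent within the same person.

Home collection produces flow curves from material that has already been frozen and thawed. That history can remove nearly every sign of β-glucan thickening, possibly through aggregation, so the breakfasts could look alike despite a large true difference. Neither pairing by volunteer nor a sensitive rheometer corrects this.

Thaw and stir each specimen, centrifuge it for 10 minutes at 12,000 × g, and prepare two vials of supernatant. Keep one unheated. Close the other tightly, hold it at 80°C for 10 minutes, then mix and cool it. Record both curves at one temperature, allowing for viscosities perhaps a hundred times higher after heating.

The semolina specimens must go through the same steps, because control material also gains viscosity when heated. At a common shear rate, subtract each person's heated semolina value from their heated oat value. Present the unheated results too, and use log-transformed viscosities for testing.

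Support for this step is limited to pig digesta, and it reveals capacity to thicken. Have a few volunteers provide effluent on site, then divide their stored readings by their fresh ones to gauge recovery.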